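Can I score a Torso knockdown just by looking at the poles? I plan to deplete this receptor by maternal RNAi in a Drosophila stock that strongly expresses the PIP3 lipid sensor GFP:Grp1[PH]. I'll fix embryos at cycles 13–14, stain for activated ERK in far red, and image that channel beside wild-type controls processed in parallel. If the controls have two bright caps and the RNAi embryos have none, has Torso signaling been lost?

People usually equate bright poles with active Torso, and that fails when the brightness comes from strongly expressed GFP:Grp1[PH]. In early fly embryos, that sensor collects at both ends even without maternal Torso.

Your caps, however, come from an antibody against activated ERK, a kinase downstream of the receptor. At cycles 13–14, this signal does disappear from Drosophila poles after Torso knockdown, and whatever holds the GFP there contributes nothing to your far-red image.

Score the caps as planned, with matched settings. If only the controls have them, call the knockdown successful.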